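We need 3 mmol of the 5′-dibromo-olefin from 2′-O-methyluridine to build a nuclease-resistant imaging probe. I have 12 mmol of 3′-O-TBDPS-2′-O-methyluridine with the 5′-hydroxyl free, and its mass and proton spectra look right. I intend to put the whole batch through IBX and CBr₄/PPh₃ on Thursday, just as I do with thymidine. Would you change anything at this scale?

Yes, protect N3 with a benzoyl before oxidizing anything. Otherwise you risk turning most of the batch into a polar material that will not go on to olefin. The uracil possibly traps the aldehyde, although the mechanism is unsettled.

1. Mask your 5′-hydroxyl as the dimethoxytrityl ether so that it cannot be esterified.
2. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at ambient temperature, then work up.
3. Remove the trityl over one hour in dichloromethane containing 3% trichloroacetic acid and 3 equivalents of triethylsilane. Wash with bicarbonate, purify and verify that the NH signal has vanished.
4. Behind a shield, heat with IBX (2.5 equivalents) in acetonitrile at 85 °C for two hours. Filter cold and coevaporate with dry acetonitrile.
5. Premix CBr₄ (2 equivalents) and PPh₃ (4) in dichloromethane at 0 °C for 30 minutes, add the aldehyde slowly, and stir for two hours at ambient temperature.

Expect about half through steps 4 and 5. Your target needs roughly 9 mmol of tritylated intermediate, so keep your pilot small.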